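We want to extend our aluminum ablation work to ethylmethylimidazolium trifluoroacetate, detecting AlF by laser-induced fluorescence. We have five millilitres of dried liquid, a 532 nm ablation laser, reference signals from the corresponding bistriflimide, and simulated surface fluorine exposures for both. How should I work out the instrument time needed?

Your only measured benchmark belongs to another chemical class, and estimates tend to inherit the peculiarities of their source. Adult landmarks, for example, put the depth where brain waves reverse polarity too shallow in young rats, whose layers are similarly thick but carry different currents.

Scaling by exposure would give trifluoroacetate bistriflimide's chemistry, and might leave you badly short of time. Anion identity can shift AlF yield more than tenfold at similar exposure: triflate manages only about 0.07 of bistriflimide's signal. For your anion, a deficit is only a suspicion.

Run a pilot near 42 J/cm², alternating with the reference and allowing for a signal over tenfold below the exposure estimate. From the measured ratio r, book the reference time multiplied by 1/r if signal shot noise dominates, or 1/r² if background does.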